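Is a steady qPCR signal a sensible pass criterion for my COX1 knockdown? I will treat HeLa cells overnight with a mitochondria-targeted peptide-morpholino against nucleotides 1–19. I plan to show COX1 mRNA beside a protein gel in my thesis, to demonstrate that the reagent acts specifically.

No, that criterion could reject a working reagent. In one human line, this blocker also rapidly depletes COX1 mRNA, for reasons still unsettled, so check yours.

At 24 hours, confirm silencing by [35S]methionine labeling under emetine. Separately quantify COX1 and untargeted mitochondrial RNAs, including internal-site (181–199) and peptide-only controls. Ribosome inhibitor results vary between labs, so test any such drug yourself. Its failure to lower the mRNA wouldn't establish an artifact.

If COX1 synthesis drops selectively and untargeted RNAs hold, pass the knockdown and report any depletion.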